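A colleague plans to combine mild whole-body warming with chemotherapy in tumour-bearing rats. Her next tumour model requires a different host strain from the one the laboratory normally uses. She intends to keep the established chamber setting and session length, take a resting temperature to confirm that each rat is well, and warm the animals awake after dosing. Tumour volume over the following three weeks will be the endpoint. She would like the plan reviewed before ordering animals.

Carrying over the established setting is customary, but it assumes that the same air gives the new strain the same body temperature. In mice that can fail badly. C58/J males reach 39.5 °C at a setting about 5 °C below the one C57BL/6J males need, and can overshoot 40 °C at the higher one. They are also cooler at rest, so her baseline check offers no reassurance. I suspect rat strains can differ too, though I wouldn't borrow the mouse numbers.

She should agree a removal temperature with the veterinarian, then monitor two or three new-strain rats alongside the usual strain, several degrees below the established setting. The chamber should go up only if they settle below her target. If they run hot, my first try would be a cooler setting of their own. She should confirm it over a complete session, watch the first dosed, tumour-bearing animals closely, and report air and body temperatures.

I would approve the efficacy experiment once that pilot shows the rats receive the mild warming she intends.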